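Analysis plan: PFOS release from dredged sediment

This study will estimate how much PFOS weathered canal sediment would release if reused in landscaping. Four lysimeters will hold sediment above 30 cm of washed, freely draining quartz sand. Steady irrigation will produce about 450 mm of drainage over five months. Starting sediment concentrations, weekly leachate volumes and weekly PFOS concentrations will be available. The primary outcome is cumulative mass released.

Release will be calculated as leachate PFOS plus PFOS extracted from the sand at dismantling, and reconciled with the amount remaining in the sediment. Beneath contaminated topsoil, a drained bed this thick stores PFOS and its main breakthrough begins only after months, so leachate alone can greatly underestimate release. We will assume the same storage beneath sediment.

Why does clean sand hold it? Accumulation at air-water interfaces is the probable explanation, with possible contributions from grain surfaces and washed-in matter. The calculation does not depend on the answer, because extraction counts the stored mass in each case.

Before construction, small outlets with and without the bed will receive one PFOS solution, diluted to leachate levels, at the study's unsaturated flow per unit area. Their difference in lag will be expressed in millimetres of drainage. If it is a substantial fraction of 450 mm, we will first pilot reduced or absent beds under sediment to see whether they help, checking fines and wetness.

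Any bed retained will be modelled explicitly, and collection will be extended to capture the main breakthrough.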